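Can a strong inducer look weak? When bacterial promoter responses to oxidants are read through the enzyme β-galactosidase, each oxidant can depress the reading by a different amount, probably by damaging the enzyme or hindering its production. Messenger RNA gives a fairer ranking. In general, a treatment that touches the signal-making machinery adds its own effect to the measurement.

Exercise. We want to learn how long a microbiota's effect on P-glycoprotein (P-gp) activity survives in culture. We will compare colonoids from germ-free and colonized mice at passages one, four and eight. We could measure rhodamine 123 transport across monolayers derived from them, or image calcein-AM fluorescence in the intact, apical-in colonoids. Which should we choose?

Solution. One option needs cellular enzymes to create its signal, and such a signal follows enzyme activity as well as the process under study. Colonization stands where the oxidant stood, and the esterases that cleave calcein-AM replace β-galactosidase. The direction, however, is probably reversed, with more enzyme giving more light. An esterase difference fading over passages could then be mistaken for recovering efflux.

Choose rhodamine transport, since messenger RNA would not measure pumping. Colonization can induce carboxylesterases strongly while also raising P-gp, and apical-in colonoids pump into their own lumen, so calcein cannot even tell which group pumps more. At each passage, verify the monolayer barrier and measure permeability in both directions, with and without tariquidar. Divide basolateral-to-apical permeability by its reverse, and follow the inhibitor-sensitive part of that ratio.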